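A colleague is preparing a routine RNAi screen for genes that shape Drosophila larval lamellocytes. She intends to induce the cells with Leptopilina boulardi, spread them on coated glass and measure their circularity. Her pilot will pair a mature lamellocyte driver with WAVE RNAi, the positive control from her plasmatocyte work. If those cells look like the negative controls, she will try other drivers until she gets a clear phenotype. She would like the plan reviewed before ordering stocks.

The positive control has to change, because this pilot would make a working screen look broken. WAVE knockdown deforms plasmatocytes, but lamellocytes keep their normal appearance even when the protein is largely gone. Arp2/3 RNAi and the Arp2/3 inhibitor CK-666 also leave them looking normal. She could discard one good driver after another while waiting for a defect.

Knockdown of frl, Rac2 or Cdc42 gives the response she needs: lamellocytes become stellate, and their circularity (4π × area/perimeter²) falls.

Her default driver should be Tep4-Gal4, which is easily passed over as a progenitor tool. It is active in lamellocytes too, and RNAi under its control largely removes Frl and WAVE from them. Her mature-cell driver might work equally well, but Tep4-Gal4 is already known to do the job.

I recommend crossing Tep4-Gal4 at 25°C to at least two RNAi lines per candidate, with luciferase RNAi as the negative control and frl RNAi replacing WAVE as the positive. She should then score Atilla-positive cells after one hour of spreading, across three biological replicates.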